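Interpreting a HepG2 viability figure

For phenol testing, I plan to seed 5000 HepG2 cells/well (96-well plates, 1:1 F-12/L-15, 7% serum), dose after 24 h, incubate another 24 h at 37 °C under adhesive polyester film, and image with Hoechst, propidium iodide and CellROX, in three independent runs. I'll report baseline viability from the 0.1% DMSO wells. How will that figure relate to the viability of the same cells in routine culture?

The vehicle wells differ from routine culture in their seal, medium and 0.1% DMSO. Any harm from these conditions might cancel in a treated-to-control ratio, but would remain in an absolute baseline, so its size matters.

The first concern is suffocation under the film. Assuming about 100 µL of medium, each well retains roughly 250 µL of air, containing about 2 µmol of oxygen. Even 10,000 HepG2 cells would consume only roughly 0.05 to 0.1 µmol in 24 hours. Demand would have to be at least ten times higher to deplete that reserve seriously. Isolation from incubator CO2 is also tolerable, because the F-12/L-15 mixture is low in bicarbonate and gains buffering from L-15's phosphate and free-base amino acids. The seal limits CO2 loss and evaporation, and so few cells produce little acid. DMSO at 0.1% is well tolerated over this period.

A second possibility is that phenol vapour reaches the controls from dosed neighbours. A substantial transfer would be needed, since phenol generally kills these cells at millimolar concentrations, and a properly applied film closes each well separately. Appreciable killing by this route is unlikely.

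The last difference is in counting. Hoechst and propidium iodide score membrane integrity among the cells in the image, so detached dead cells can be missed, particularly after washing. A routine trypan blue count likewise scores membrane integrity and usually discards floating cells before trypsinization. These losses need not match exactly, but in a healthy culture they should shift the comparison by only a few percentage points.

The DMSO baseline should therefore be close to routine viability, roughly 90 to 95% or higher for healthy HepG2 cells. It can be reported as vehicle-control viability by propidium iodide exclusion and taken as a reasonable reflection of the cells' usual viability.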